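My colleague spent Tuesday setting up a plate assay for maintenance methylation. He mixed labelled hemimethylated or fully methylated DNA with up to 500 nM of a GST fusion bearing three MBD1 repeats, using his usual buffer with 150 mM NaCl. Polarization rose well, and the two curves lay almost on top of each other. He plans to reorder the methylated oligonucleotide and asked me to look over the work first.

I would hold the order, because good oligonucleotides can give exactly these curves. The triple fusion has essentially no methylation preference at 150 mM NaCl. Its additional domains probably strengthen charge-driven binding to any DNA. More salt suppresses that binding, but also lowers overall affinity, so his protein range needs to rise too.

The most useful next attempt is 400 mM NaCl with 1.5 µM fusion. The rest of the mixture should be 20 mM HEPES at pH 7.4, 0.5 mM EDTA, 0.5 mM DTT and 10–20 nM probe. This recipe rests on one DNA sequence, and other groups have had mixed outcomes, so he should check it as follows.

1. Titrate both probes to several micromolar protein at several NaCl levels, from 150 to at least 400 mM.
2. Fit the two dissociation constants at each level and take r = Kweak/Ktight. Keep a level where r is large and the fully methylated probe still nears saturation.
3. Set the protein near √(Kweak × Ktight). With simple binding and excess protein, the usable share of the polarization span is (√r − 1)/(√r + 1), or roughly half for a tenfold preference.
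4. Prepare mixtures from 0 to 100% fully methylated probe, wait 10–15 minutes, and confirm a straight-line response.

When he introduces DNMT1, he should run the reaction without NaCl, since salt inhibits it. Adding an equal volume of 3 µM fusion in 800 mM NaCl then stops the reaction and establishes selective detection. It also dislodges DNMT1, which would otherwise raise polarization by holding the probe. Any apparent inhibitor should be retested on an enzyme-free 1:1 mixture of substrate and product to expose effects on detection.

I would not count on competitor DNA to rescue his original buffer, as that substitution is untested. If he changes the construct, he should repeat the salt series.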